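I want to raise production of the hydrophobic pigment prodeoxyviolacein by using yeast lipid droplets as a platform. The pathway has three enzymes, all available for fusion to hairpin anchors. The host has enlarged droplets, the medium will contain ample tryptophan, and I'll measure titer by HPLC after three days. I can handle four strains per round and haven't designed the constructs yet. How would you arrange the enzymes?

Best answer. Precursor supply is what people usually ask about first, but you're already feeding plenty of tryptophan. I'd think instead about having three candidates for one platform. Wherever components draw on a common stock, adding one can deprive another. Chemists see this in guanidine synthesis, when a base included to assist the coupling uses up the intermediate intended for their amine.

Your common stock is droplet surface, which may be limiting even on enlarged droplets. Anchor everything for channeling, and enzymes that gain little could oust the one that gains most. You'd get a mediocre titer and underrate the whole approach.

In this pathway, even two individually helpful fusions can give less than half as much as the better one alone, probably because they compete for space. So use one anchor per strain, starting with the last enzyme, whose substrate has the greatest preference for oil. Make one strain with it facing inward and one with it facing the cytosol. Your other two are the parent and the first enzyme facing the cytosol. Don't turn that enzyme inward, because its substrate is water-soluble, and leave the middle one free.

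In round two, combine whatever helped. Some labs find that co-anchoring costs nothing, so check by growing the combination next to your best single fusion and choosing on titer.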